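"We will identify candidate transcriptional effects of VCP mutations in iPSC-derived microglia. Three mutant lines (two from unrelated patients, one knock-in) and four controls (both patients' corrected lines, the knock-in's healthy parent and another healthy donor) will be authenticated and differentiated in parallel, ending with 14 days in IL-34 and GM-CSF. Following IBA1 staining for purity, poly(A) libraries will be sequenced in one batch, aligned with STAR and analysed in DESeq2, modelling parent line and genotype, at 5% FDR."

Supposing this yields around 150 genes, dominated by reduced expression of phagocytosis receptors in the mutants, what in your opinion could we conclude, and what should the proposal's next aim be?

The natural reading is that VCP mutations lower phagocytosis receptor expression in these microglia.

Shared ancestry among the lines could undermine this if genetic background tracked with genotype, or if related lines were analysed as unrelated. Neither applies. Each mutant has its own isogenic control, so all three backgrounds appear on both sides of the comparison, and including parent line in DESeq2 estimates the mutation's effect within those pairs. Baseline differences between donors therefore cancel. The unpaired healthy donor has its own parent-line term and contributes essentially nothing to the genotype estimate. The relatedness is a strength of the design.

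The straightforward reading holds: the roughly 150 genes are credible candidate effects of VCP mutation, with reduced phagocytosis receptor expression as the leading theme. The next aim should test whether this impairs function, by measuring the top receptors at the cell surface and quantifying uptake of pHrodo-labelled myelin or synaptosomes in the same three pairs across independent differentiations.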